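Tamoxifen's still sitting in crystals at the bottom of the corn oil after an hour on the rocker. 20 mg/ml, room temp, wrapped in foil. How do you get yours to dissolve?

It needs warmth. Tamoxifen will dissolve in corn oil at 20 mg/ml, but an hour at room temperature is rarely enough. Keep the foil on, vortex it hard and move it to 37°C with good agitation, such as a bacterial shaker at 200 rpm or a thermomixer at around 1,000 rpm. It usually takes a few hours, and overnight is fine. Leave some headspace so that the oil really moves.

If you need it today, put the tube in a sonicating water bath for five to ten minutes at a time, vortexing between rounds and checking that the bath isn't getting hot. Without a sonicator, 15 to 30 minutes at about 55°C with frequent vortexing also speeds things up, though I wouldn't leave it there for hours. Crushing any clumps with a pipette tip helps, as does starting with prewarmed oil next time.

If crystals remain after a night at 37°C, recheck the weight and volume, since oil clings inside tips and it's easy to deliver too little. You can then dilute to 10 mg/ml if your dosing volume allows. Alternatively, make a new batch by wetting 100 mg in 0.5 ml of absolute ethanol, adding 4.5 ml of warm oil and shaking until clear. I'd stick to plain oil for pregnant females, and any ethanol needs to go in your vehicle control too.

It's ready when you can hold it up to the light and see no glinting specks. Don't dose from it before then, because the animals will get low and uneven amounts. Keep it dark at 4°C for up to about a week, or freeze single-use aliquots at minus 20°C for about a month. Before dosing, warm it to 37°C and check again, as it can come out of solution in the cold. A Luer lock syringe will stop the thick oil from pushing the needle off.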